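This guidance is for calling acquired resistance genes present or absent in bacterial assemblies with CARD's Resistance Gene Identifier (RGI). Reading only Perfect and Strict hits can undercount carriers. In florfenicol-resistant *Flavobacterium psychrophilum*, RGI classes a full-length floR variant with about 99% protein identity as Loose. Settings that hide Loose hits without nudging close matches to Strict therefore miss this variant entirely.

The hit is Loose because its bitscore falls about 1% short of CARD's floR cutoff of 750. Loose means only that a hit is below its gene's cutoff, so the category mixes this close match with distant ones. In this species, expect roughly a hundred other Loose hits per genome, at under 70% identity.

To check your pipeline, run a public assembly carrying this 413-amino-acid variant through your usual RGI settings, then through `rgi main` with `--include_loose`, and through ResFinder. If only the latter runs find floR, your settings are hiding it and your genomes need rescreening.

The first thing to try is including Loose hits and judging them by identity and coverage. Possible starting filters are at least 80% protein identity and 80–120% of the reference length. Confirm that each alignment spans most of the reference, and compare its bitscore with the cutoff to see how narrowly it failed. One way to cross-check is to run ResFinder on the same assemblies, keeping imperfect matches, which is how it reports this variant.

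Agreement between tools supports the presence of a sequence but does not show that it works, so compare calls with susceptibility results where you have them. Mildly reduced florfenicol susceptibility also occurs in *F. psychrophilum* with no floR detectable by either tool.

The Loose classification is established for this one variant in closed *F. psychrophilum* assemblies, with the online RGI of 2023 and 2024. For other genes, species or releases, take the cheap precaution of looking through high-identity Loose hits anyway, and do the same if you have no known carrier. Before a costly reanalysis of a large collection, run the check with a carrier of the variant that matters to you.

Perfect and Strict output is adequate for a given variant when your current settings and database recover it from a known carrier. Otherwise, default to inspecting Loose hits and consulting a second tool before reporting a gene as not detected.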